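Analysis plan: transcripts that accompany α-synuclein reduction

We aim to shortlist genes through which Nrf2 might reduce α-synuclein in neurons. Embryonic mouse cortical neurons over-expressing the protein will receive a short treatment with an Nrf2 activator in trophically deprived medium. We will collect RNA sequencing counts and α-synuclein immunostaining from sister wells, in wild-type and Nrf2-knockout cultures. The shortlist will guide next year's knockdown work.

The shortlist is useful only if the sequenced treatment lowers α-synuclein. The customary activator, tBHQ, does not detectably do so at 10 µM in these neurons, even once their epigenetic repression of Nrf2 is relieved. It also induces Jun independently of Nrf2.

We will therefore de-repress Nrf2 with 1 µM trichostatin A (TSA) for 8 hours, then apply 250 nM CDDO-TFEA for 24 hours, a sequence that lowers the protein through Nrf2. Both genotypes will also receive vehicle and each drug singly. Cultures will be astrocyte-free, so that glial transcripts cannot pass for a neuronal response.

Before sequencing, we will verify that a 16-hour TSA exposure raises Nrf2 mRNA, that the combination induces Hmox1 and Nqo1, and that α-synuclein itself falls. Target induction alone will not qualify a preparation. Because tolerance of the combination is not established, we will also record Jun and survival.

We will sequence if the protein falls without neuronal harm, and shortlist genes whose response to the combination, relative to TSA alone, is lost in knockouts.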